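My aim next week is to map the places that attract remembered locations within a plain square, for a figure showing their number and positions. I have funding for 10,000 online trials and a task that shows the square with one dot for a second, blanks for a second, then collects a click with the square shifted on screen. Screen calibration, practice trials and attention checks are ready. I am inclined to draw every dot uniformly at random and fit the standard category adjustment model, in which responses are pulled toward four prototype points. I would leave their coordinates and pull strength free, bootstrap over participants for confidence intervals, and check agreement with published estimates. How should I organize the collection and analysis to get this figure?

Since the figure must show how many attractors there are, the number has to come from the data. The category adjustment model describes bias once the categories are specified, classically as quadrants. If we fit four prototypes, we will get four, even if there are really eight or some lie along the edges. Bootstrapping could put tight intervals around those compromise positions, and agreement with estimates from the same model would not expose the mistake.

Other worries look smaller. Shifting the square separates remembered position within it from screen position and a parked cursor, while calibration lets us express everything in fractions of the side. Occasional lapses should add scattered clicks that the attention checks and robust fitting can handle.

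Could we keep uniform sampling and simply map the errors without prototypes? A 20 by 20 grid gives 25 trials per cell. If response scatter is, say, 4 percent of the side, each mean has a standard error of 0.8 percent. That would show broad pulls, but the pull vanishes at an attractor, so neighboring attractors could blur together. Passing each response to a new participant as the next stimulus lets weak pulls accumulate and concentrates trials where we need resolution. A 10 percent pull per step leaves only about 12 percent of the starting distance after twenty steps, although noise keeps each cluster spread out.

We should therefore run 500 chains of twenty steps, starting uniformly across the square, with each participant contributing at most once per chain. The figure should show the density of late responses, with smoothing chosen by cross-validation and no preset number of peaks. We should check that the last several generations have stopped drifting, and retain only peaks that persist when whole chains are resampled. Four may still prove correct, but we can be fairly confident that this design would reveal other prominent attractors that the fixed model would conceal.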